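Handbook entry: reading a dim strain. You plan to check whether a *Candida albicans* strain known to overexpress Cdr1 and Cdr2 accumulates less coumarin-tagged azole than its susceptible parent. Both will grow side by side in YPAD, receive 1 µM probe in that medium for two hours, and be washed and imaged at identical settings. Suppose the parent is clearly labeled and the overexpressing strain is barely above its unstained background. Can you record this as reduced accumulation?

Yes. Dark cells are misleading when the loading conditions fail to label susceptible cells too, as happens with this probe at 1 µM in PBS, with or without glucose. Here the probe goes into YPAD, and a susceptible strain of the same species labels in the same run, so the ordinary reading holds.

1. Keep the planned loading conditions. Two hours in YPAD separates susceptible from high-efflux *C. albicans*, and a brief PBS wash afterward is normal practice.
2. Stop both incubations together. Signal changes with loading time, so matched timing keeps the comparison fair.
3. Measure several fields per strain at fixed settings and subtract each strain's unstained background. This keeps exposure and autofluorescence from contributing to the difference.
4. File the parent's images with the result. They show that the probe and the loading worked that day.
5. Describe the result in terms of accumulation, since resistance is measured separately by minimum inhibitory concentration. Record that the overexpressing strain accumulates less probe than its parent, consistent with its known efflux activity.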